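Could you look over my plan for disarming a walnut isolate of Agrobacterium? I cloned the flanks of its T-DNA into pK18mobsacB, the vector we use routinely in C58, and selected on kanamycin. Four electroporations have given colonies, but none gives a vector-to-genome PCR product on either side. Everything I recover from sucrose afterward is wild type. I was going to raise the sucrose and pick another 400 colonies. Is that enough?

Further picking is unlikely to help, because you have no first crossover for sucrose to resolve. Suicide donors can work in C58 and fail in another strain. Your colonies may be naturally kanamycin resistant, so plate untransformed cells before choosing markers.

Then give recombination more generations by using a donor that replicates. On a borderless pVS1 backbone, put sacB, eforRed and a resistance gene. Between 1 kb arms lying beyond the outermost T-DNA borders, put spectinomycin resistance and sfGFP, enclosed by directly repeated FRT sites. You need both colors because free plasmid also confers resistance.

Select transformants on 100 µg/mL spectinomycin for three days at 28°C. Grow about eight separately overnight without antibiotics to allow plasmid loss, then plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, and confirm them with primers outside both arms.

Excise the cassette with an unstable Flp plasmid, leaving one FRT scar, and cure that plasmid. Finally, sequence the genome, compare gall formation with the parent, and test reporter delivery. Recombination frequencies are unknown, so let a pilot plating set your screening effort.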